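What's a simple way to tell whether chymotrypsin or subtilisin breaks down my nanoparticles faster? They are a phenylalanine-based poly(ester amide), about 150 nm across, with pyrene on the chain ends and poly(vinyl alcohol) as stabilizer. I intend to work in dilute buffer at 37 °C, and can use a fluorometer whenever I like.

Best answer: You can use the label, remembering that it reports its own environment. Whenever a probe stands in for a reaction, its starting point and route have to be established, because neither follows from calling a material hydrophobic. If you waited for pyrene's I_III/I_I to drop on release, you could dismiss an active enzyme.

With proteinase K in water, these particles begin near the aqueous value, at 0.61, and go up to 0.67–0.69. The ratio can pass through a maximum before breakdown is complete, then partly subside, possibly owing to aggregation. Your enzymes and buffer may do likewise, but check.

Measure I(387 nm)/I(376 nm), exciting at 339 nm, for intact particles and a control hydrolysed in 2 mM NaOH for 24 hours at 37 °C. Then follow each digest against its baseline and an enzyme-free sample, every few minutes initially and regularly until it levels off. If both show peaks, the earlier one marks the faster digestion.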